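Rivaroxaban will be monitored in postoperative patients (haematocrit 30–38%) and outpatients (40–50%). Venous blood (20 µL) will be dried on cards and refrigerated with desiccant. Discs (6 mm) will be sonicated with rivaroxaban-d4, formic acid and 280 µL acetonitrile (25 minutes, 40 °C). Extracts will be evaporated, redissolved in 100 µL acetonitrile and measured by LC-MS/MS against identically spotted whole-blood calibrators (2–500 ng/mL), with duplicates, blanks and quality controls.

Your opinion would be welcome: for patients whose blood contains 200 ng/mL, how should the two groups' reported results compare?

A 6 mm disc samples only part of a 20 µL spot, so the amount of blood analysed depends on how far it spreads. The thinner postoperative blood will spread slightly further, leaving less in each disc. Rivaroxaban-d4, added at extraction, cannot correct for that or for incomplete release from the paper.

The groups' midpoints, however, are only about 34% and 45%. As a rough estimate, that gap changes the blood volume per disc by 5–10%, placing each group within about 10 ng/mL of the true value against calibrators of mid-range haematocrit. Any extraction effect would tend to oppose this, since spots richer in red cells usually release drug less readily. The net bias should sit within the usual ±15% accuracy allowance and is small beside the several-fold change between peak and trough. It would take much more extreme haematocrits to alter interpretation.

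Both groups should therefore report close to 200 ng/mL, with postoperative results perhaps a few percent lower. One calibration is adequate for monitoring both.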